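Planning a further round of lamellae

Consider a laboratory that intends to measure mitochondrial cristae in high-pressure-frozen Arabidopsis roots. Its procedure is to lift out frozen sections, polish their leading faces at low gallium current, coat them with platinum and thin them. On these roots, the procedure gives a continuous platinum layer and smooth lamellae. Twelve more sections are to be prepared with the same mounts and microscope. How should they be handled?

A change of preparation should answer a defect. The defect to consider in root lift-outs is curtaining, a pattern of streaks parallel to the milling direction that can persist when a face is gently polished beneath a bare top. A laboratory troubled by it would try capping the top with organometallic platinum, polishing at 1 nA and then coating the face. As results vary from one laboratory to another, it would check those sections beside others polished at 1 nA before capping.

In the present example, however, the platinum is already continuous and the lamellae are already smooth. Those are exactly the outcomes that the longer preparation is meant to achieve. The tissue, mounting and instrument are also staying the same, so the existing performance is the right guide to the next batch. An additional cap and polish would take up microscope time with nothing to correct.

The twelve sections should therefore be polished, coated and thinned by the established procedure. After the customary look at the cryo-TEM overviews, the laboratory can proceed to measuring cristae.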